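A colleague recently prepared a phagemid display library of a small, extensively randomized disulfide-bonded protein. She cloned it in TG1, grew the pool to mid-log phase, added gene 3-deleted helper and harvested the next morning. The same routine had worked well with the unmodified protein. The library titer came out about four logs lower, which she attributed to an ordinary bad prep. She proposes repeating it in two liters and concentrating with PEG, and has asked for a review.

Produce the phage by electroporating purified library plasmid into F-negative cells that already contain the helper genome. Scaling up would leave the production failure in place, and PEG would only concentrate whatever emerged. In TG1, harmful variants may pass between producers through F pili. Evidence for that mechanism is thin, so she should confirm the problem with small superinfections of parent, library and a blend. A blend falling well short of its expected parent contribution shows suppression.

To make the producers, she should transform DH5alpha with the kanamycin-resistant helper DNA and render it electrocompetent. The library DNA should come from TG1 grown without helper. Transformants numbering three times the library size will preserve roughly 95% of equally abundant clones.

Once recovered, the cells need overnight growth at 32°C, without baffles, in 50 µg/mL ampicillin plus 70 µg/mL kanamycin. She can expect 10^10 to 10^11 colony-forming units per mL, though display needs its own assay and diversity needs sequencing. TG1 remains her strain for titering and recovering selected phage, with plasmid transferred back into the producers every round.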